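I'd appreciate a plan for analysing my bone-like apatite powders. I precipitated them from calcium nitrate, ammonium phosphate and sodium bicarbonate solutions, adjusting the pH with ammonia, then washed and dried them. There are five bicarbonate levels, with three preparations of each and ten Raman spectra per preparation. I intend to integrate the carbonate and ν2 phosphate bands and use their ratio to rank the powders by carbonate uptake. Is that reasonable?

Yes, integrate as you intended. The ν2 area needs extra care when apatite sits in a collagen matrix, as in bone, because an organic shoulder around 393 cm⁻¹ then gets counted as phosphate unless it is fitted out. Your powders came entirely from inorganic reagents, so they have no such matrix.

Correct any fluorescence, draw a straight baseline between about 370–378 and 495–505 cm⁻¹, and take the area above it over 375–500 cm⁻¹. Integrate the carbonate band near 1070 cm⁻¹ above a local baseline, keeping the limits identical for all powders, and divide it by the ν2 area. Average the ten ratios from each preparation, then plot those averages against bicarbonate level, treating the three preparations as your replicates.

Note the width of the ν1 phosphate peak as well. Carbonate tends to reduce crystallinity, and less crystalline apatite has a relatively larger ν2 band, so the width will help you interpret the trend. Present the result as a ranking, since weight percentages would require standards of known carbonate content.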